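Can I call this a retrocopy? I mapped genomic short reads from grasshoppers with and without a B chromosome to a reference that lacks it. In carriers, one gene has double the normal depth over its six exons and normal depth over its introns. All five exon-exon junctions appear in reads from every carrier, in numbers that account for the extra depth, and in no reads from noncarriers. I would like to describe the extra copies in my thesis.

Yes, you can. Excess coverage confined to exons can mislead when it is your only evidence, because complete duplicates give the same pattern if their introns have diverged too far for short reads to align. Your genomic reads, however, run directly from each exon into the next, which a copy with introns would not produce. Those junctions are specific to carriers and account for the excess, so nothing is left for hidden introns to explain. Go ahead and report retrocopies, showing the junction reads beside the coverage plot.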